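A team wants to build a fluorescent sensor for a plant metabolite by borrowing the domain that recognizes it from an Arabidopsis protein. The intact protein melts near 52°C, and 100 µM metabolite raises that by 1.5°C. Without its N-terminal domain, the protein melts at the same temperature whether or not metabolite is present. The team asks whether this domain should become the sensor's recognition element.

The telling detail is how little stabilization so much metabolite buys. Binding to folded protein at independent sites gives approximately

ΔTm = (R × Tm²/ΔH) × n × ln(1 + C/Kd),

where R is the gas constant, Tm is in kelvin, ΔH is unfolding enthalpy, n counts sites, and C is free ligand concentration. Assuming ΔH is 400 kJ/mol, the first factor is about 2.2 K. One site with Kd = 100 µM then gives roughly 1.5°C, but so do seven sticky patches with Kd = 1 mM. Deleting their domain erases either shift.

It follows that stickiness needs its own measurement. Melt every construct with 100 µM CHAPS detergent under matched conditions and subtract vehicle values. A matching pattern cannot establish recognition. Preferential binding to unfolded protein reverses the sign, so detergents can also lower Tm. Laboratory experience is mixed, so determine direction and size locally.

The two models separate on titration, because occupancy, n × C/(Kd + C), bends toward one for the single site but climbs past it for the patches. Adopt the domain only after independent measurements, such as surface plasmon resonance, show saturation with plausible stoichiometry.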